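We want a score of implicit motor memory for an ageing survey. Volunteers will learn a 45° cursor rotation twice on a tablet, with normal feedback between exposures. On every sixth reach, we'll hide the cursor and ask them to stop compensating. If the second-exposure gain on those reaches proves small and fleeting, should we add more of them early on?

Your score assumes that something switched off contributes nothing, yet a sliver of a large output can be a sizeable signal. Yeast that secrete a protein abundantly can stain fully without their inducer, probably because slight production accumulates and saturates the stain.

Your large output is deliberate aiming, which returns quickly on reexposure. Some probably survives each instruction to stop, so early probes can show a gain while implicit adaptation is unchanged or reduced. More probes would only estimate that mixture more precisely.

Instead, collect an aim report before every reach in both exposures and subtract it from hand angle. Finish each exposure with ten no-feedback cycles straight at the target. If relearning comes out smaller, judge it against first-time learners given equal normal-feedback practice, because washout feedback itself suppresses adaptation.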